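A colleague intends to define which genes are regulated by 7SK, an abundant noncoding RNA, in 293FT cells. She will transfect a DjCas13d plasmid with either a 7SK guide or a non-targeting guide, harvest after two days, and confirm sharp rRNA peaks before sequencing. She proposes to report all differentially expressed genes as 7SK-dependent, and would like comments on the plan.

A gene list from this design has two sources: loss of the target and side effects of the enzyme acting on it. For abundant targets in transfected 293FT cells, DjCas13d typically changes hundreds of other genes, and it can do so with the rRNA peaks still sharp. Her non-targeting control cannot subtract effects that depend on target recognition, so she could credit them to 7SK.

I recommend hfCas13d, which changes far fewer genes and depletes to a broadly similar extent. Published comparisons do not all agree, so she should verify this locally. She needs at least three replicates of each enzyme with the same 7SK spacer and with a non-targeting spacer, using the matching direct repeats and a separate mCherry gene. At 48 hours, she should measure 7SK by qPCR and each enzyme's mCherry drop against its own control.

Inadequate knockdown or a larger drop with hfCas13d would call for RNA-seq of both before any switch. Otherwise, she should go ahead with hfCas13d and confirm her leading genes with antisense oligonucleotides.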